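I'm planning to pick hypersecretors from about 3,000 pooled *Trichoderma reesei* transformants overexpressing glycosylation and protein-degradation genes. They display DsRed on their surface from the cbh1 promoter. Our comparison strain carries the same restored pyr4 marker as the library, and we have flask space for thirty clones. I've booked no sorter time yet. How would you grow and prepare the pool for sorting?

Most people would worry that a nutritionally handicapped parent will flatter your clones, but your matched marker takes care of that.

I'd think instead about when your modifications start to matter. They affect how product is handled, and handling capacity tends to show only when there's a lot to handle. In cultured human cells, depleting one export protein barely slows transport in cells making little cargo but clearly slows it in those making plenty, probably because a related protein copes with modest traffic.

The convenient choice for you, germlings induced for 13 hours, is probably the low-traffic case. Libraries like yours can look identical to the parent at that age, so you could abandon a pool that contains what you want.

Induce for days and sort protoplasts. You might expect wall digestion to strip a surface reporter, but enough DsRed signal remains. Grow pool and parent for 24 hours in minimal medium with 2% glucose at 28 °C, then transfer one-tenth volume into 2% microcrystalline cellulose medium for about 72 hours. Digest at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in stabilized buffer, and filter. Check for a tail beyond the parent, then sort the brightest singly into glucose medium with 1 M sorbitol. Only about a third survive, so collect ninety, and assay their endoglucanase around day five of induction.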